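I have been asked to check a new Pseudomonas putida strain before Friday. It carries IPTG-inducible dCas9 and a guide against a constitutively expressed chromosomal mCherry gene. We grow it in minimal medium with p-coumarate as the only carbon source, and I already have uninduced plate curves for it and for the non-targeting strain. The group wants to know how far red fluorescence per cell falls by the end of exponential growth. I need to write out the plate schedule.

The main choice is when the IPTG goes in. That would need care if the guide silenced an enzyme required to consume p-coumarate. Inducing such a knockdown at inoculation can give a milder slowdown than waiting for early exponential growth, possibly because weakly repressed cells leave lag first and take over the well.

This guide targets mCherry, though. A cell that silences it completely can feed just as well as one that barely silences it, so the medium gives weak repressors no advantage. I have no reason to wait. The protein is also stable and disappears mainly by dilution, so a delay would only cost me useful doublings.

I will add IPTG at inoculation as usual. Both strains get wells with and without inducer, alongside medium blanks and the nonfluorescent parent for background. I will read OD and fluorescence every 15 minutes, correct both, and divide fluorescence by OD. Then I will report that value as a fraction of the induced non-targeting value at matching late exponential density.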